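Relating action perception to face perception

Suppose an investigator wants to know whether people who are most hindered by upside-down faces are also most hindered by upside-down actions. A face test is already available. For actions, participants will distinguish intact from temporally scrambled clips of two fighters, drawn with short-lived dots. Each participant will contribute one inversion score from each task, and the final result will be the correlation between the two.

The correlation answers the question only if the action task captures an inversion cost. By analogy with faces, one might preserve the parts and disturb their relations, shifting intact limbs against each other in time. For these displays, however, that manipulation gives roughly equal thresholds in both orientations. A weak correlation with the face score would then be poor evidence that the two abilities are separate.

The cost appears when timing is disrupted inside the limbs, where inversion roughly doubles the threshold. Retain three randomly picked limbs from each fighter, omitting the head. Generate three random time offsets and distribute them randomly over the three joints of every limb, one per joint. Display the 18 joints through nine dots for 1.5 seconds, reassigning each dot after 120 milliseconds. Keep viewing conditions, including orientation, the same for the intact and scrambled alternatives.

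Next, determine the spread of offsets at which each participant scores 75 percent correct, upright and inverted. Divide the inverted value by the upright value, and enter this within-limb ratio into the correlation.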